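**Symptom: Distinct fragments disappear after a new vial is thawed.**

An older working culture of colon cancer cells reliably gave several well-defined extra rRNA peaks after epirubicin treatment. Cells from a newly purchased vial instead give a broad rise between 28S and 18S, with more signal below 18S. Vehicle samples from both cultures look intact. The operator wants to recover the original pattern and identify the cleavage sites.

The usual remedy is to replace the extraction reagents and try again until the bands return. This assumes that the smear is the fault, although diffuse fragments are the typical chemotherapy response of clean cells. The earlier, neater result may have been caused by Mycoplasma, which can leave vehicle traces looking normal.

**Check first.** Run Mycoplasma PCR on both cultures, including any material saved from the original experiments. Suspend cleavage mapping until you have the answer, because appearance cannot distinguish infection from apoptosis or an antiviral response.

**If the older culture is positive.** Replace it, or cure and retest it, and repeat the treatment. Bands that become diffuse after curing implicate the infection. Resume mapping only for bands that remain in clean cells.

**If you still suspect handling.** Extract a dose and time series in one session with untreated controls. Smearing that grows with exposure while controls stay intact argues against extraction damage. In clean cultures, keep those traces and report treatment-associated rRNA disruption without naming a nuclease.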